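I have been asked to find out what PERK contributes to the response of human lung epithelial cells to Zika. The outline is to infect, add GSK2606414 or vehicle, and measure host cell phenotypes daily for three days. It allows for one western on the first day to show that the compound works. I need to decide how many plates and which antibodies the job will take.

A first-day western will look reassuring, because at 24 hours the drug blocks PERK and spares IRE1α. By 48 and 72 hours, though, it also partially lowers IRE1α phosphorylation in Zika-infected A549 cells. Two of my three readouts fall in that window.

So I need lysates every day, and antibodies to PERK, phospho-IRE1α and total IRE1α. Could I get away with ATF4 and XBP1 splicing? No, both fade late in these infections without any drug.

That means mock and infected wells, each with DMSO or 1 μM drug, on three days, in three independent repeats: 36 lysates, with viability checked alongside. I'll harvest into 4% SDS, 125 mM Tris pH 6.8, plus protease and phosphatase inhibitors. PERK I can read by its shift. For IRE1α I'll take low exposures, divide phospho by total, normalize to that day's DMSO mock, and compare drug against vehicle.

I expect only day one to show PERK blocked with IRE1α spared. I'll keep "PERK-dependent" for that pattern and write up days when both fall as effects of a treatment lowering both phosphorylations.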